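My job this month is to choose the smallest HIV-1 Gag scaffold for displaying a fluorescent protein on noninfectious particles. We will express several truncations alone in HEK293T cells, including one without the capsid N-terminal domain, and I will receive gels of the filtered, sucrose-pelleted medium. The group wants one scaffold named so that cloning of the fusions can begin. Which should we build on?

I should get thin-section electron micrographs of the producer cells before nominating anything. Picking the shortest construct with a good band could commit all our cloning to a scaffold that assembles badly. The capsid N-terminal deletion on my list does give a Coomassie band under these conditions, yet its cells show dense patches at the membrane and no recognizable particles. What carries that Gag into the pellet remains unknown. The other truncations may be fine, but their bands can't tell me so.

I'll ask for full-length Gag and empty vector in the same transfection as the candidates. At 48 hours, the medium goes for pelleting and the cells go into 2.5% glutaraldehyde, for 60–80 nm sections viewed at 50,000×. The full-length sample must show spheres of roughly 100 nm, or we rerun it.

A candidate with only patches comes off the list for abnormal assembly, however dark its band. Among those with spherical buds and free particles, I can use the gels to compare yield, and I'll choose the smallest that yields enough.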